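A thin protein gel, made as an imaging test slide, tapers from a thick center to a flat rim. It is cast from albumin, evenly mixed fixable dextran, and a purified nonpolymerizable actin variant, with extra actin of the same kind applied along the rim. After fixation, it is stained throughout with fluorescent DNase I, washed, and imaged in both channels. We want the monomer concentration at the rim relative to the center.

The actin here is purified and cannot polymerize, so the gel contains neither filament pointed ends nor mitochondria. In cells, those sites add a regional term to DNase I staining, which has to be measured in sisters extracted alive. Here the derivation needs no such term.

Let h be local thickness and c be monomer concentration. With staining proportional to monomer and background subtracted, the probe intensity is

D = a × h × c,

where a combines labeling and detection efficiency. Raw D therefore confuses concentration with the gel's taper. Evenly mixed dextran gives

V = b × h,

where b includes its loading and brightness. Dividing eliminates thickness:

R = D/V = (a/b) × c.

Comparing two regions of the same gel then eliminates the constants:

E = R(rim)/R(center) = c(rim)/c(center).

So subtract background in both channels, mask pixels with negligible dextran, calculate R in each region, and take their quotient. Repeat on separately cast gels for uncertainty. The plain ratio gives the relative concentration, with no extraction control required.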